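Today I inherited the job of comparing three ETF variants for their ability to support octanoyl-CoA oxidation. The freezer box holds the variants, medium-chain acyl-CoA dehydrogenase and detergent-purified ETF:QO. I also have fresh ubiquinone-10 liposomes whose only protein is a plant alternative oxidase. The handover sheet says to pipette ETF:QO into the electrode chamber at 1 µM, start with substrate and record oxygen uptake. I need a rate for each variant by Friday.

The usual approach is to let ETF:QO bind to ready-made vesicles, and its flaw appears when those vesicles have to make ATP. From roughly 0.5 µM, the added enzyme can impair ATP synthesis while electrons keep flowing, probably because the membrane leaks protons. For that kind of job I would incorporate it with bo3 oxidase and ATP synthase before removing the detergent.

My liposomes, however, contain only alternative oxidase. It oxidizes quinol and reduces oxygen without pumping protons, and my readout is the oxygen it uses. Nothing here depends on a gradient, so I will follow the sheet as written.

I will equilibrate the liposomes with 1 µM ETF:QO, add the dehydrogenase and one ETF variant, record a baseline and start with octanoyl-CoA. Every run gets the same vesicle batch and the same volume of ETF:QO stock. A run without ETF will give me the background to subtract. I will also choose an ETF concentration at which the rate still rises with more ETF, so that differences between variants can show. Then I can collect replicates.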